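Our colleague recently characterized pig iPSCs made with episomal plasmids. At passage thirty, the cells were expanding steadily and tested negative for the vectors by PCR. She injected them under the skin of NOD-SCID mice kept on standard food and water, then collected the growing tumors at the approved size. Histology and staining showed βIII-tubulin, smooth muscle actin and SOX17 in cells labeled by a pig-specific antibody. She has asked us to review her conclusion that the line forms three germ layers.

The cells kept expanding after the plasmids became undetectable, so their self-renewal does not rely on continued delivery of reprogramming factors. That makes her ordinary assay the appropriate one.

Scheduling becomes a concern when a pig line still needs doxycycline-induced factors. Its grafts can retain that need and shrink rapidly once induction ends, so they are grown to nearly 10 mm on the drug and collected about a week after it stops. Her line has no inducible cassette, and the tumors grew without any such support. Adding a dosing phase and a timed withdrawal would accomplish nothing.

Her readout is also sound. She paired morphology with markers for ectoderm, mesoderm and endoderm, and the species label excludes the possibility that she scored mouse nerves or vessel walls as graft tissue.

We agree that she should report differentiation into all three germ layers, with the collection times and representative sections. Contribution to a chimera would be a separate question, but her present claim needs no repeat experiment.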